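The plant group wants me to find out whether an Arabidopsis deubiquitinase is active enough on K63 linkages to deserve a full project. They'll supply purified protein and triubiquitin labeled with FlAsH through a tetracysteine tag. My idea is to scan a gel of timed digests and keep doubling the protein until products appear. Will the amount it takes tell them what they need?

Not by itself. FlAsH labeling depresses cleavage of K63 trimers by the USP54 catalytic domain. My own hunch is that the dye on the chain gets in the way, and a plant enzyme could conceivably suffer too. Before doubling anything, I'll digest dyed, tag-only and native trimers under matching conditions and read them with Coomassie. If only the dyed ones are slow, I'll try purified chains with TAMRA–maleimide on one C-terminal cysteine of the proximal ubiquitin, which work for USP54, and test those likewise. I'll call this enzyme weak only if it struggles with native chains too.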